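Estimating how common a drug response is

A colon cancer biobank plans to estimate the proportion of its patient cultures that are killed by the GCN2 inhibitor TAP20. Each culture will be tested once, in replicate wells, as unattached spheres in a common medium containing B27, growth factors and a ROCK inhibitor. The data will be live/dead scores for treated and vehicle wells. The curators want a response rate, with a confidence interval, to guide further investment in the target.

A response rate is only as good as the individual calls. The usual ROCK inhibitor, Y-27632, abolishes the core death that TAP20 causes in free-floating patient colon cancer spheres. Using it throughout can bias the rate downward, and a confidence interval does not account for that error. Because the evidence covers few cultures and results differ between labs, the biobank should measure the effect in its own collection.

First, grow each culture with and without Y-27632 at normal nutrient levels. Seed 3,000 cells per well in 96-well ultra-low-attachment plates, allow three days for formation, and give vehicle or 5 µM TAP20 for 72 hours. Stain live and dead cells and judge the cores against the corresponding vehicle.

Second, compare vehicle spheres for viability, growth and compaction. Withdrawal can stall growth and so conceal a response. Washout before dosing may be tried for cultures that need the supplement after dissociation, with no assurance that killing will return.

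Third, investigate double negatives. Verify blockade of starvation-induced ATF4 in monolayers, include responsive HCT116 or LoVo spheroids without Y-27632, and check TP53. Cell lines of this cancer require functional TP53 for the killing, though whether it predicts patient sphere responses is not established. Glutamine restriction cannot decide these cases, because GCN2 inhibition can kill or protect starved cells.

Fourth, classify the cultures. One killed only without Y-27632 is not resistant. One negative in both media, with working controls, shows no killing at that dose and time. One negative with the supplement, but untested, dying or stalled without it, is undetermined.

Finally, for each medium, divide the number killed by the number evaluable in both media, and attach a binomial interval. Which medium better reflects tumours is unknown. If killing is similar, retain the common medium. Otherwise publish both rates, and in either case list the undetermined cultures separately.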